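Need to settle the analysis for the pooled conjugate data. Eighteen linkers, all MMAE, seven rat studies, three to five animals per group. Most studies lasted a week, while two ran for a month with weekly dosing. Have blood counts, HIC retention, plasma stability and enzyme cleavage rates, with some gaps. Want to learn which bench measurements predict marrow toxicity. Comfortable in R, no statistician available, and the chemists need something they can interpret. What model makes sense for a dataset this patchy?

I'd use a small linear mixed model, testing one bench measurement at a time. Your effective sample size is 18 linkers, which supports two predictors at most.

1. Choose one primary outcome, such as absolute neutrophils or reticulocytes at a shared first-week time point. Include the monthly studies only before their second dose, and describe later counts separately.

2. For each treated group, calculate the mean log count minus that of its concurrent vehicle group.

3. In lme4, fit `log_ratio ~ log_dose + predictor + (1|study) + (1|linker)`, using MMAE dose to account for loading. Standardize the predictors. If few linkers appear in multiple groups, average to one row per linker and drop that random effect.

4. Compare each model with dose alone on the same rows, leaving out one linker at a time and measuring prediction error. Then drop each study in turn to check that none drives the result.

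5. Use available cases and report how many linkers each estimate covers, since imputation would be fragile here.

Plot the predictors against each other and by study first, because no model can separate measurements that move together. If fits are singular, use brms with weakly informative priors.

This model covers acute toxicity, which tends to track hydrophobicity. Cleavage by neutrophil proteases may matter mainly after repeated doses, so don't drop that assay over a weak first-week result. Plot counts from days 22 to 29 against those cleavage rates, comparing linkers with similar HIC retention. With only two monthly studies, this is exploratory.

Give the chemists labeled scatterplots and the percentage change in counts per standard deviation of each measurement, with confidence intervals. Treat the winner as a hypothesis to test on their next linkers.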